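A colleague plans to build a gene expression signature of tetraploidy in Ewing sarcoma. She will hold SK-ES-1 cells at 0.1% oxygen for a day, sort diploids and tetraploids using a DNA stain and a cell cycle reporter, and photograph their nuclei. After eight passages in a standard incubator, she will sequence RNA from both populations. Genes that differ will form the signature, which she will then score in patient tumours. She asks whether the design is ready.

The design needs another reference before any sequencing. In this line, diploids sorted after such an exposure start with normal nuclei, but after 6–10 passages their nuclei are enlarged like those of their tetraploid siblings. Diploids that were never hypoxic do not shift. The cause is unknown, and size does not establish ploidy, but the signature could miss any change the two exposed fractions have come to share. Every patient score would inherit that omission.

She should sort both ploidies from an unexposed culture too, and passage all four fractions in step. She should measure nuclear area against the parental line after sorting and at RNA harvest, comparing each fraction with its own starting values. If the exposed diploids have enlarged, she should measure their DNA content.

The expression baseline should be the unexposed diploids at passage eight, once they prove stable. Because these differ from exposed tetraploids in oxygen history as well, she must examine the unexposed tetraploids before assigning any gene to ploidy alone. I would approve sequencing only with these additions.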